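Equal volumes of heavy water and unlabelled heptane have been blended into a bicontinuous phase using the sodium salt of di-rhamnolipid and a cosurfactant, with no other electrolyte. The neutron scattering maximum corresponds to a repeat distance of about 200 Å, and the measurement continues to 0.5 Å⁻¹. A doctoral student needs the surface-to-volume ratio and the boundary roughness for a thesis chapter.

Geometry predicts the area without using the tail. Divide space into cubes of side d/2, where d is the repeat distance, and fill them randomly with oil at probability φ. Each cube owns three faces, each separating oil from water with probability 2φ(1−φ). Hence S/V = 12φ(1−φ)/d. Allowing for other bicontinuous geometries gives coefficients of about 12–14, or 0.015–0.018 Å⁻¹ here.

Scattering from a single diffuse boundary instead gives I = Kq⁻⁴exp(−q²t²) and S/V = πφ(1−φ)K/Q, with Q = ∫q²I dq. Extra high-q intensity therefore masquerades as more area and smaller roughness t. Charged sugar heads probably produce it, though only contrast variation could establish that. Cross-checking against K/(2πΔρ²), with contrast Δρ, misses the error because both routes share K.

Fix the background independently, subtract it, fit, and compare the two areas. Above all, inspect q⁴exp(q²t²)I for a plateau, which this salt-free sample may lack entirely. If one exists, call both fitted values apparent. If a shoulder withstands plausible background and t changes, withhold them, giving d and the geometric area marked as model-dependent.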